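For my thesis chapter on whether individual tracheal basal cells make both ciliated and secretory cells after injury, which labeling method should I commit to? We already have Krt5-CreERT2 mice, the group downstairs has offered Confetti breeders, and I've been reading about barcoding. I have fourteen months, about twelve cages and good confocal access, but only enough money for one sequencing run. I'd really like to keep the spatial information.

Commit to Krt5-CreERT2 with Confetti. It shows clone composition in place and fits your cages and microscope. Most barcoding loses position and would stake the chapter on one run, so it's better when you need thousands of clones.

Start breeding now, with about four cages for breeders, and expect usable adults in three to four months. Pilot single tamoxifen doses of roughly 10, 30 and 100 mg/kg, aiming to label about 1% of basal cells or fewer. Sparse labeling matters most, because merged neighbors of one color mimic a bipotent clone.

Wait two weeks, then injure with whichever model is established locally, such as polidocanol, sulfur dioxide or naphthalene. Collect before injury to confirm isolated basal cells, then at two and four weeks, with uninjured and oil-only injured controls. Aim for four or five mice per group and 30 to 50 clones each, finishing by month ten.

Image opened tracheas as whole mounts, scoring acetylated tubulin for ciliated cells and SCGB1A1 for secretory cells. Test the panel early, since Confetti leaves mainly the violet and far-red channels free, and anti-GFP can't distinguish its GFP, YFP and CFP.

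If Confetti proves too dim, use Ai14 with very little tamoxifen. Keep the sequencing money for a follow-up once you have the clones.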